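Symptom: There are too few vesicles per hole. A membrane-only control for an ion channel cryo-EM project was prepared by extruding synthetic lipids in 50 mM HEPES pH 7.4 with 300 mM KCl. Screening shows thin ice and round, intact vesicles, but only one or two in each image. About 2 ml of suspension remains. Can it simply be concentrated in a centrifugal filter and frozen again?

Yes, concentrate it and make fresh grids. Direct freezing becomes risky when vesicles come from broken cells and are released from affinity resin with protease. Those preparations can image poorly despite extensive washing, probably because small proteins and fragments remain, so they should first go over a size-exclusion column. These vesicles were made from synthetic lipids and buffer, with no cell material or protease to remove. A column would only cost sample. Concentrate in short spins, mix gently between them, and screen again for vesicle number and ice thickness.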